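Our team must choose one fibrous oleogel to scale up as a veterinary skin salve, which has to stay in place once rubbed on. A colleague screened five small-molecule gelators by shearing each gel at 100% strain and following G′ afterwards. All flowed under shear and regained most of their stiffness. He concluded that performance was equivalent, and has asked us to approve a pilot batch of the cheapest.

The purchase should wait, because these candidates have tied on a test much gentler than rubbing. Fibrillar gels can flow without their networks being destroyed. At several hundred percent strain, an apparently excellent healer may get back only a small fraction of its modulus, and that salve could run off the animal.

Rescreen all five at 1 Hz with a shared linear probe strain. After measuring each initial modulus, G′₀, climb from 100% to 700% in 100% stages, allowing 3 minutes under load and 30 at the probe strain per stage. Score each stage as 100 × recovered G′ / G′₀.

Then test untouched material at both ends of that range and near any 50% score, with three matched cycles of 10 minutes under load and 50 recovering. Before rejecting a candidate, check its edge and reproduce the loss on roughened plates.

Record both scores with their conditions, and let price decide among gels that survive severe shear. Since 700% is a lightly supported starting point, also rub out a film of the winner before ordering.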